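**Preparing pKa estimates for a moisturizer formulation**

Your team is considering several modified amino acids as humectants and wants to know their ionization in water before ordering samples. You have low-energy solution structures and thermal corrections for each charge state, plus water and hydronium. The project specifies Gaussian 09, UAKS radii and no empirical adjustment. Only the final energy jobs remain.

Select D-PCM with escaped-charge compensation, since IEF-PCM generally predicts too high here. Enter `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, then `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` in the PCM block. That last keyword corrects for density beyond the cavity, and the accuracy gain of roughly 0.5–1 unit depends on it.

Retain this moderate basis throughout, including for water and hydronium. With ΔG for protonating water in kcal/mol (298 K, 1 M), report pKa = ΔG/1.364 − 1.74. Transfer to modified amino acids is uncertain, so compare both models on known relatives first.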